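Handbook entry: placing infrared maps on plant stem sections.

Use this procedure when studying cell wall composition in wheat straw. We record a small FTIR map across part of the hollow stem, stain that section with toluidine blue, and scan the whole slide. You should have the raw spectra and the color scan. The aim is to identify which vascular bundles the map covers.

1. Mark background in both images, because the score depends on it. Threshold integrated absorbance before scattering correction, which makes voids appear absorbing. Mark near-white scan pixels after subtracting the blank slide's optical density.
2. Resample to one pixel size so that labels can be paired. Cluster the foreground by k-means, initially into eight spectral and ten color classes.
3. At each offset, record mutual information (MI) including background, the fraction b empty in both images, and the fraction m empty in only one. Do not rank by MI alone. It credits cell walls lying over the central cavity, even when emptiness has its own label.
4. Select the largest restricted mutual information, MI + m·log(1−α) + b·log(1 + αm/b), because it penalizes those mismatches without dictating which tissues correspond. Set α = 0.25, use a single logarithm base, and treat the last term as zero when b = 0.
5. Check bundle overlays, confirm that m is low, and vary α and the cluster counts. These settings come from colon, lung and bladder, so their suitability for straw needs confirming.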